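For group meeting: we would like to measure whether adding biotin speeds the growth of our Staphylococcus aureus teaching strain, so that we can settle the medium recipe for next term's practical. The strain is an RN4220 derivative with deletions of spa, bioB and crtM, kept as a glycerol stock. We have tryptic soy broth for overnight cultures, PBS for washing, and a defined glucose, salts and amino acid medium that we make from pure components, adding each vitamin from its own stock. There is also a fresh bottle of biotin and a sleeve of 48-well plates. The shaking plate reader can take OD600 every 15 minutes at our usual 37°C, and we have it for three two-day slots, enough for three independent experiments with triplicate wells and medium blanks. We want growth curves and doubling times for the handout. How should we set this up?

Our strain lacks bioB, so it cannot perform the last step of biotin synthesis. We should therefore expect biotin to decide whether it keeps growing at all, and the useful question for the recipe is how much it needs. The spa and crtM deletions shouldn't affect that.

For the dependence to show, the unsupplemented wells must really be short of biotin. Could the medium supply it? That seems unlikely, since we use pure components and can simply omit that stock. Nor is there any serum or detergent supplying fatty acids that might ease the requirement. Tryptic soy broth does contain biotin, but washing in PBS will remove nearly all that is dissolved.

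What washing won't remove is the biotin inside the cells, including that already attached to their enzymes. This could support a few divisions, though we can't say exactly how many. With a heavy inoculum, we risk fitting that early growth and reporting similar doubling times with and without biotin. If we start very dilute, those divisions should be over before the reader can measure them. Evaporation and clumping may roughen the late curves, but they should hardly obscure so large a difference, and our doubling times will come from earlier readings.

So we'll wash the overnight cells twice and start at an OD600 of about 0.001, comparing no biotin with 0.1, 1, 10, 100 and 1,000 nM. Triplicates and blanks fit easily on one plate, which we'll read every 15 minutes at 37°C, using a fresh overnight culture for each of the three slots. We'll fit doubling times only to sustained exponential growth, and record the zero wells as showing no growth if they stay flat. The recipe gets a concentration comfortably on the plateau for both rate and yield.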